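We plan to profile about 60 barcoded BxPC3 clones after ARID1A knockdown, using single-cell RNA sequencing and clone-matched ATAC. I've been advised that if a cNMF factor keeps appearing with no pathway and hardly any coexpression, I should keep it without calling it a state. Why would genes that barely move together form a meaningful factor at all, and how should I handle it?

The evidence points toward chromatin. In ARID1A-depleted BxPC3 cultures, this factor recurs and captures nonrandom differences, although its high-usage cells are less alike than those of coherent programs. Usage tracks clone-level ATAC peak entropy, and degrading SMARCA4 lowers both entropy and the factor's module score.

Why coexpression is weak is unsettled. Cells may really express different subsets of the genes, or a small uniform increase may look patchy through sparse detection. Discarding the factor loses real signal either way.

Measure median cell-cell and gene-gene Pearson correlations using its top 20 genes and top 5% of usage-positive cells. Independently shuffle 1,500 variable genes plus its top 50 across cells, refit the same number of factors 30 times, and score those identically. Then compare clone usage with ATAC entropy, allowing for entropy's dependence on depth and mean accessibility.

Expect lower similarity than the null and higher entropy in higher-usage clones. With those results, retain the factor and report it as a chromatin-associated signal without a cell-state name.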